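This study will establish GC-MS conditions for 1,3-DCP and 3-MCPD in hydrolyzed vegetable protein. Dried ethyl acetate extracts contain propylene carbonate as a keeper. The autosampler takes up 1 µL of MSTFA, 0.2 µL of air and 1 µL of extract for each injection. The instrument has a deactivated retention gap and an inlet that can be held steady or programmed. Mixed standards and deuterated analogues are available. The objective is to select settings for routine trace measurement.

Co-injected alcohols can be silylated only while they are in contact with the reagent. Because MSTFA boils near 130 °C, a conventional 200–250 °C inlet probably removes it prematurely. Published experience is mixed, so we will verify the optimum locally.

We will inject four replicates each at 50, 75, 100, 125, 150, 200 and 250 °C, using 60 seconds splitless, helium at 1.5 mL/min and a 60 °C oven. We expect a maximum near 100 °C, with only a third to a half of full response. We will also test a 60 °C start, ramped at 2 °C/s to 250 °C with 120 seconds splitless, which should improve on that.

The endpoint is apparent yield, defined as raw area divided by the area from an equal injected amount of fully derivatized standard. That reference will be heated 1:1 with MSTFA, unpierced, for 60 minutes at 70 °C. Internal-standard ratios cancel the effect and will not guide selection.

The limiting analyte's yield and precision will determine the setting. Validation will use analogues added before extraction, identically injected calibrants, reporting-limit spikes and carryover blanks.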